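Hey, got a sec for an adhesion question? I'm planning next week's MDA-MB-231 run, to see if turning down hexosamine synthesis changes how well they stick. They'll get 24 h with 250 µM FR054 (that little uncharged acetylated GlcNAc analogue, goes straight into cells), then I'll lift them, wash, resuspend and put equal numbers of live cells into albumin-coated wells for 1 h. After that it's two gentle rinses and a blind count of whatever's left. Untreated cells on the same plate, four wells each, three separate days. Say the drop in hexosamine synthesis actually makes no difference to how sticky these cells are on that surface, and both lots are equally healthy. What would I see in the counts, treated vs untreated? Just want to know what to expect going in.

The count reflects how many cells settle, attach within an hour and survive two rinses. With equal numbers of equally healthy cells, and no contribution from hexosamine synthesis, a difference would require the treatment to alter the surface or the cells by another route.

One candidate is carried-over FR054 changing the coating or the cell surface directly. That would need a substance that adsorbs strongly or bridges cells to albumin, as a polycation might. A small, uncharged, permeant sugar has little means of doing so. Washing also dilutes it by roughly a hundredfold or more, leaving a few micromolar at most in wells that never saw the treatment medium.

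Another is what accompanies the dose. Complete deacetylation would release about 0.75 mM acetate over a day, which buffered medium readily handles. If the stock is 100 mM in DMSO, the cells also see 0.25% solvent. Neither is likely to shift attachment appreciably after washing, though the control should receive matching solvent.

The surface matters more for the size of the counts. Albumin offers integrins little to grip, so attachment will probably be modest and sensitive to rinsing. This affects both groups alike and creates no treatment difference, but counts near zero could hide a real decrease. A few collagen or fibronectin wells would confirm that the lifted cells can attach.

The expected result is therefore about the same count in treated and untreated wells, probably fairly low in both. The ratio should scatter around one, with no consistent direction across the three days.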